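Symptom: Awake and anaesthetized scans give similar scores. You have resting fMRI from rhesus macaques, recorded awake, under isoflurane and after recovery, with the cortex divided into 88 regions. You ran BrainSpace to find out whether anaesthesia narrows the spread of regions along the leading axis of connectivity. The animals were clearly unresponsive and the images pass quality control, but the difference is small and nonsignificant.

Possible cause: Normalized angle similarity at 10% density, the usual configuration, can miss gradient contraction in coarse parcellations. Each region keeps only about nine connections. The kernel, 1 − arccos(c)/π, then turns cosine similarities of 0 and 0.5 into 0.5 and 0.67. Lost contrast is a plausible explanation, although it is untested.

Remedy: The first two steps matter most.

1. Write down a primary configuration before rerunning. Cosine, 10% density and alpha 0.5 is reasonable. Disclose that you chose it after seeing the default result.
2. Run normalized angle at 10%, 50% and 90% density, entered as sparsity 0.9, 0.5 and 0.1. Include denser cosine runs, although the benefits may not accumulate. Adjusting alpha is unlikely to help.
3. Confirm that each affinity graph has one connected component. Sparse cosine graphs can split, and eigenvalues close to one inflate range through λ/(1−λ) scaling. If this occurs, increase density for every scan.
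4. Calculate range as maximum minus minimum, and compare states only under identical settings. Report standardized effect sizes for all runs, without choosing by p-value.
5. Check that the change points the same way throughout. Range should widen again on recovery, but not after any control intervention that leaves the animal unresponsive.
6. Inspect the second gradient's range and the dispersion, which is the sum of squared distances from regions to their centroid across three gradients. Either may show a change that the first gradient misses. To follow arousal itself, consider eigenmode-based hierarchical integration too.

Caution: This remedy rests on few animals and one atlas, without a direct statistical test between pipelines. Cosine is not established as best for fine atlases, humans or topographic mapping. Use step 5 to judge it in your own data, and do not read the original null as proof that nothing changed.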